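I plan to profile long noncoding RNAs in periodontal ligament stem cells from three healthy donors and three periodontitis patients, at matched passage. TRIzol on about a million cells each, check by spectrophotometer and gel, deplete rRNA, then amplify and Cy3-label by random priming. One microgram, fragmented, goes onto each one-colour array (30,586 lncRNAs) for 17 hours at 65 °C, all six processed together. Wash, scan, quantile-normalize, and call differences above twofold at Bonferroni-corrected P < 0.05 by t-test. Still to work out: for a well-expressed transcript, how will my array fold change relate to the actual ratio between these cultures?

For a well-expressed transcript, the array fold change should track the actual ratio, in the right direction and usually somewhat compressed. As a rough illustration, a true fourfold difference might read as threefold to fourfold.

Could the processing manufacture a difference? Amplification, labelling and hybridization efficiencies do vary greatly between sequences, but each transcript is compared with itself on the same probe, so those biases largely cancel. To create a false twofold change they would have to differ systematically between patient and healthy samples. With quality-checked RNA, equal loading, one dye and all six processed together, there is little opportunity for that. Quantile normalization would mislead if much of the transcriptome shifted in one direction, which is unlikely for the same cell type at matched passage.

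The compression arises because background and cross-hybridization add signal to both groups, and the very brightest spots can approach saturation. A transcript well above background and below saturation is least affected, so read its fold change as a good, slightly conservative estimate.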